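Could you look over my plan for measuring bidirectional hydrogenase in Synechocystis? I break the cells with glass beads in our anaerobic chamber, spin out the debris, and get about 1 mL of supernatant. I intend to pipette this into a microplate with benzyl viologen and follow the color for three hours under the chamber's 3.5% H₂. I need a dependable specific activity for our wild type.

Add two steps before the plate: desalt the supernatant anaerobically, then supply reduced glutathione. Even in a chamber, untreated extract can stall within about half an hour. Together, these steps can roughly double the peak rate and sustain reduction for hours, although the mechanism is unsettled.

Equilibrate a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL and elute in about 2.5 mL. Measure protein, then dilute to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM final.

Mix one volume with ten volumes of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. Read at 545 nm for 200 minutes, including thiol-only and hydrogenase-free controls. Calibrate with viologen reduced by titanium(III) citrate in the same plate.

Activity in µmol H₂/min/mg is blank-corrected slope per minute × mL ÷ (2 × absorbance per mM × mg protein). Report the first 30 minutes, the steepest 30 minutes, and minutes 120–150. Preparations vary, so run untreated and desalted-only portions alongside.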